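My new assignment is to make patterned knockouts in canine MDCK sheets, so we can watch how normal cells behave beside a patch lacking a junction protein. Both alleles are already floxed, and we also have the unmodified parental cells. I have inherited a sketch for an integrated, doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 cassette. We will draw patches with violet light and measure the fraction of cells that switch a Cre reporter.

Deletion is irreversible, so I understand the appeal of caging both ends. But that arrangement can photoconvert in stable cells and delete nothing. Requiring two successful cuts is a plausible cause, though unproven. Simply dropping one anchor would leave me with heavy leak.

I will therefore put full-length Cre first, its N-terminus bare, then one PhoCl, then two ERT2s separated by a seven-residue glycine-serine linker. Both anchors now leave together.

Some dark activity will persist, and induction for sorting could delete my gene early. I will tune in parental cells, sorting on green before adding the reporter, and keep the floxed stocks uninduced.

My starting point is 24 hours of 2-10 nM doxycycline, washout, then immediate 405 nm illumination at 0.5 mW/mm² for 30 seconds, repeated four and eight hours later. At day five or six I will score untreated, light-only, drug-only and drug-plus-light sheets, seeking a high (drug-plus-light − untreated)/(drug-only − untreated) with enough switching.

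I cannot assume this transfers to dog cells or to our locus, so I will also genotype lit and dark regions.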